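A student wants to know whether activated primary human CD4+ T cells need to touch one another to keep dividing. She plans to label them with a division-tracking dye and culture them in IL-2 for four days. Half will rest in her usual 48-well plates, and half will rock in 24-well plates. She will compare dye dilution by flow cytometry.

Measure CD25 and ICAM-1 in identical resting and rocked plates before crediting any change in division to contact.

**Question 1. Why is dye dilution in the two planned arms insufficient?**

Activated CD4+ T cells rocked for days can display less CD25 and ICAM-1 than resting cultures, even when IL-2 is supplied. CD25 is part of the high-affinity IL-2 receptor, so slower division could reflect a changed cell state. Her rocked wells are also wider, which might lower the markers by itself. Findings vary from lab to lab, so she needs measurements from her own cultures.

**Question 2. How should she set up and measure those cultures?**

She should start with about three donors and activate each donor's cells together. Each pool then goes into two identical 24-well plates, one stationary and one rocked, at the same volume and density and on the same feeding schedule. Her usual stationary 48-well plate makes a third condition. She should confirm that rocked cells cluster less and survive equally well.

She can stain when she divides the pools, about two days later and on day four. Cells can lose brightness while remaining positive, so she needs intensity for the whole live population as well as the positive fraction.

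**Question 3. How do the readings determine her conclusion?**

For each marker and donor, she calculates log2(rocked intensity / stationary intensity) in untreated cells from the matching plates. Zero means no change, and −1 means a halving. The average and donor spread guide how many donors she finally needs.

In that final set, markers unaffected by motion or format let her keep her comparison and state that both were stable. A difference due only to format means she should match the plates. If rocking shifts either marker up or down, she should write that altered division may reflect agitation and cell state in addition to contact.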